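Sores on the skin of an OX40-Cre mouse look like the work of T cells, since those are the cells in which the line is supposed to delete genes. Yet it also deletes them in healthy epidermis. Ordinary littermate controls miss this, because they lack the deletion in both places.

In Listeria typing, a PCR band pattern taken to mean one serotype also appears in others that have gained or lost marker genes. More repeats only confirm the wrong answer. Whenever a marker includes unintended members, replication preserves the error, and an independent identifier is needed.

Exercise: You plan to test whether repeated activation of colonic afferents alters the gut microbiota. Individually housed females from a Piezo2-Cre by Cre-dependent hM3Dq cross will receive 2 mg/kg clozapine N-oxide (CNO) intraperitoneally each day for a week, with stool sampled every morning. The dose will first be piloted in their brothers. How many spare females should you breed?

Solution: Piezo2-Cre reaches beyond the colon as OX40-Cre reaches beyond T cells, and extra mice, like extra PCRs, will reproduce the consequence. That consequence has to be learned from this particular system: the dose kills females, probably by activating lung afferents. Their brothers tolerate it, so the pilot would falsely reassure you. No number of spares is enough, and neither reduced nor intrathecal dosing has separated efficacy from dyspnea.

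Budget for mice in which only colonic afferents receive the receptor.

Start with Piezo2-Cre animals without the hM3Dq allele, and inject retrograde Cre-dependent hM3Dq virus at four sites in the colonic wall, about 3 cm from the anus. Allow two months. Pilot daily dosing in these females while watching their breathing, and estimate group size from that pilot. Add males as positive controls in a colonic sensitivity test, because females may show no hypersensitivity even with verified expression.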